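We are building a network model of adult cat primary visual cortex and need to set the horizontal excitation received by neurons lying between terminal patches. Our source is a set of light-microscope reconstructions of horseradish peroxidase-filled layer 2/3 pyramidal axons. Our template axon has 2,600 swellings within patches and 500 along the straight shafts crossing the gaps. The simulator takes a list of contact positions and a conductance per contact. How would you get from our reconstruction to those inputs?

Settle the number of contacts first. Loading every swelling would give the gaps about 1.8 times too many synapses from this axon. Roughly half of shaft swellings are nonsynaptic, generally being mitochondria-containing bulges with no vesicles, whereas patch boutons almost all make contacts.

Keep all 2,600 patch positions, and retain each shaft position with probability 0.55. You should end up with around 275 shaft contacts. This removes only about 7% of the whole list, but 45% of the contacts in the region you care about.

Give the retained contacts the same conductance in both compartments as a starting assumption. Their postsynaptic densities appear similar in size, although equal physiological strength has not been demonstrated. Reducing shaft conductance by 0.55 as well would apply the correction twice.

Finally, rerun the model with retention probabilities of 0.4 and 0.7. The anatomical support is slim, and the fraction probably varies with how small a swelling your tracers accepted. If the network's behavior changes across that range, have representative swellings from several cells checked by serial electron microscopy before trusting the prediction.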